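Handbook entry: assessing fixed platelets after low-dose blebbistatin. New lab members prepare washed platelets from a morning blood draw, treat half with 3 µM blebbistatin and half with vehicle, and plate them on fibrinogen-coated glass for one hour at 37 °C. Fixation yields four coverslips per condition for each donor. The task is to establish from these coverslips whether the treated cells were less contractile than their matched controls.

Judge these samples by the molecular packing within their structures. A platelet can lose half its pulling force and still have a normal outline and adhesions of nearly normal length, so shape scoring understates the defect.

1. Process both conditions from a donor side by side, with the same staining, acquisition and blinking correction. Otherwise, technical differences will look like packing differences.
2. Select regions blind in roughly 20 to 50 cells per condition, so that expectation cannot guide sampling.
3. Acquire phalloidin STED images at about 20 nm per pixel. Across each bundle, calculate background-subtracted integrated intensity divided by full width at half maximum. Looser bundles give lower values.
4. Image co-stained myosin IIA by STED, apply a constant threshold, and record median cluster intensity per cell. Inhibition should dim the clusters.
5. Reserve separate coverslips for Alexa Fluor 647 vinculin STORM, which resolves the adhesion interior. Begin DBSCAN with a radius of 17 nm and at least 15 points. Check these against control background and localisation precision, then freeze them. Nearby settings must give the same conclusion, or the result may be a clustering artefact.
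6. Tabulate clusters per adhesion area, cluster area, localisations per cluster and density (localisations divided by cluster area). Loosening appears as bigger, more thinly populated clusters. Do not call localisations molecules, because labelling and blinking affect the count.
7. Record adhesion length, alignment and spread area, which should hardly move. Irregular edges, disordered actin and more nodules warn of stronger inhibition than intended.
8. Average within each cell and compare paired donor summaries, because cells from one person are not independent replicates.
9. Verify the weakening on micropost arrays, as packing is only a proxy for force.

Support for these expected changes is still slim. Use a pilot to estimate effect size and variation between donors.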